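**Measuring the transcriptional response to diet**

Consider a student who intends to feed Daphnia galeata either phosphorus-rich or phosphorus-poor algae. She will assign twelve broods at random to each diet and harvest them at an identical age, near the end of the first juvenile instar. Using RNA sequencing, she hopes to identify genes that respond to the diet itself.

Equal age does not guarantee comparable animals. Late in the first juvenile instar, broods of Daphnia pulex clone R9 divide into two expression groups, further apart than predator-cue treatment moves them. One has less kkv and nvd1, two transcripts that climb before a molt. Should D. galeata share this behavior, a chance excess of one group on one diet would be credited to phosphorus.

The student should therefore sequence broods individually, plot principal components of the 500 most variable genes, and color the points by diet and each marker. Similar marker levels throughout permit the ordinary analysis. Complete separation by diet leaves altered timing and direct response indistinguishable, and the first thing to try is timing molts in spare broods.

Where markers follow a split or gradient but overlap between diets, adjustment is workable, although its superiority is unproven. Each brood's score is the first principal component of its variance-stabilized marker counts. A likelihood-ratio test then compares `~ score + diet` with `~ score`, within one group replicating both diets if groups are distinct. She should publish this together with the uncorrected analysis.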